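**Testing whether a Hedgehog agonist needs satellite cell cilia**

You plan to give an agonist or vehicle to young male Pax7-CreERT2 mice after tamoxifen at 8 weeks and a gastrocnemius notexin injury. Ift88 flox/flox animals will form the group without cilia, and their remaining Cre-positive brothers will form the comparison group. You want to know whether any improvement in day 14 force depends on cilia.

**Likely problem:** The comparison group includes flox/+ mice. In this model, losing one Ift88 copy puts both stem cell ciliation and force recovery between wild type and knockout. Including these animals understates the knockout deficit, and your reference drug response comes partly from mice already short of cilia.

**Fix:** Breed flox/+ to flox/+ and give all experimental mice tamoxifen. Randomize each Cre-positive genotype to agonist or vehicle, and calculate the drug benefit within each. Keep heterozygotes separate, and test the knockouts' benefit against that of Cre-positive +/+ littermates.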